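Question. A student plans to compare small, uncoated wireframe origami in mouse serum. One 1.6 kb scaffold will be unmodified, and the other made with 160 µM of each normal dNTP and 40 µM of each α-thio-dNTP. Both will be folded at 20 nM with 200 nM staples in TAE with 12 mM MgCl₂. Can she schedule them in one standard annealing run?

Model answer. An enhancing ingredient is being added, and such additions can backfire when pushed far. In yeast, two strong DNA nicks can expand a gene array less than a strong and a moderate one, possibly by hindering repair.

Here, backfiring requires heavy substitution. Wireframes fold imperfectly at 35% and poorly at 50%, while PCR still succeeds, and additional staples don't rescue them.

Her share, however, is 40 out of 200, or 20%. That is within the 15–20% range where survival peaks and ordinary annealing works. She should use one run, keep the tenfold staples, and expect about half the modified particles to last ten hours, against a quarter of the controls.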